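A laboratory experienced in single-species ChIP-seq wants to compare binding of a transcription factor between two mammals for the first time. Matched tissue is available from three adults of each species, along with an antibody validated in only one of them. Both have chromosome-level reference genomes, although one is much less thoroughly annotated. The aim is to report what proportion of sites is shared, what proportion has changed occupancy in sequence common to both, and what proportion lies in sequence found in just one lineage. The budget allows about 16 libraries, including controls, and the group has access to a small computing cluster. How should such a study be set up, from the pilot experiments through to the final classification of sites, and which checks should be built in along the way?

Validate the antibody in the second species first, using epitope conservation, IP-western and ChIP-qPCR. If it fails, switch both species to one against a conserved epitope.

Spend two libraries on pilots, twelve on ChIP and input from every animal, and reserve two for repeats. Balance species across batches, aiming for 30 million read pairs each. Align to each native genome, checking motif enrichment, fraction of reads in peaks and replicate agreement.

Map reproducible peaks reciprocally through whole-genome alignments, which avoids relying on annotation. Use both liftOver (minMatch 0.1) and an independently built multispecies alignment such as Ensembl EPO, since each misses regions, inflating the lineage-specific fraction. Accept either placement, checking agreement where both map and flanking gene order where only one does.

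Classify alignable sites as shared or changed from normalized counts in DESeq2, leaving underpowered cases unresolved. Call sequence putatively lineage specific only when both alignments fail and after excluding assembly gaps and poor mappability, using an outgroup to distinguish gain from loss. Report proportions in both directions and across thresholds, benchmarked against within-species variation.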